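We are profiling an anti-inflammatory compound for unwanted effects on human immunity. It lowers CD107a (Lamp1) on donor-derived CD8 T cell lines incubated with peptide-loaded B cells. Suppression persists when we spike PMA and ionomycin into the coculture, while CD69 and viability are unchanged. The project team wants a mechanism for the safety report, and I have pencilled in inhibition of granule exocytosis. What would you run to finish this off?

A compound that loosens integrin attachment could give the same profile, so leave that label open. PMA and ionomycin can switch on CD69 without supplying the contact needed for a full CD107a response. That picture rests largely on mouse cultures, and laboratories disagree, so validate it with your donors.

For vehicle and compound, prepare resting, stimulant-only, B-cell-only and combined wells, and read them at 90 minutes. Duplicate them with 10 µg/mL anti-LFA-1 or isotype, and confirm that the B cells express ICAM-1. For each donor, calculate:

Target-dependent CD107a = combined signal − stimulant-only signal.

If the compound selectively erases this quantity, contact is the leading suspect. If it suppresses a clearly measurable stimulant-only response, your exocytosis idea gains support.

Dye the two populations differently and measure what proportion of T cells form pairs. Then ask whether the compound abolishes the boost from coating ICAM-1 onto peptide-MHC beads. Follow abnormalities with ICAM-1 adhesion and DNA tension probe measurements. Meanwhile, report reduced degranulation that persists after TCR bypass, with adhesion, delivery and fusion unresolved.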